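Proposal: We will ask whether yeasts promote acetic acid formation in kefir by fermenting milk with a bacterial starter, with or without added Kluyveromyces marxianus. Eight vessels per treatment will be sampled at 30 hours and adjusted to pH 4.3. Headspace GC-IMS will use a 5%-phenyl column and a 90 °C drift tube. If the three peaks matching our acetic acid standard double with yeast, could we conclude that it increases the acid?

Review: Most readers will ask whether differing pH alters the acid's volatility, but your adjustment takes care of that.

My concern is that the treatment changes many products at once, while the peaks have been compared with only one. If a treatment raises something that the instrument confuses with the target, the artefact follows the experimental groups and looks just like the predicted effect.

This yeast is a good producer of ethyl acetate, which can match two acetic acid peaks in both retention and drift time. Diacetyl in the ferment can account for the remaining one. The acid itself may be undetected at concentrations as high as 700 mg/L. Your doubling could thus occur with unchanged or even lower acid, and an effect on aroma would be published as an effect on acidity.

The conclusion needs an assignment tested on your instrument, since these compounds overlap in some hands and separate in others. Please add individual standards of acetic acid, ethyl acetate, diacetyl and ethanol, and assay the acid independently in both treatments. Run yeast-free samples containing at least as much acid as the yeast vessels, spiking at matched pH if necessary. If the peaks fail to appear or grow, base the claim on the assay alone. If diacetyl overlaps, budget for a polar column or try a drift tube near 120 °C, then confirm separation in an ethanol-rich sample, with a separate check on ethyl acetate.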